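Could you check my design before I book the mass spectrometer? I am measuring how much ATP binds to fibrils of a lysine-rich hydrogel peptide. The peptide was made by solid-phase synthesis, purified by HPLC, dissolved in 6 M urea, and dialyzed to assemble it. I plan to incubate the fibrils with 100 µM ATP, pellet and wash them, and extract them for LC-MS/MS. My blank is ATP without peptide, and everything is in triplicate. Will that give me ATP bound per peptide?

Yes, your design will do that. With material dialyzed out of urea, I first ask where it came from. Proteins made in cells can keep some cellular ATP and ADP through that treatment, so they need a separate extract of protein that was never given ATP. Your peptide was built on a resin and has had no contact with a cell's nucleotides. The peptide-free blank is therefore the right subtraction.

Take the samples and blanks through identical spins and washes, using the same type of tube, so that the blank captures ATP left on the plastic and in residual liquid. Resuspend each pellet and measure how much peptide you recovered. Then extract with 80% methanol containing isotope-labeled internal standards. If you also monitor ADP, resolve it from ATP on the column, because ATP fragments to ADP in the source.

Calculate occupancy as (moles of ATP with fibrils − moles of ATP in the blank)/moles of recovered peptide. Report the mean and spread of your triplicates as a lower bound, since washing can release bound ATP.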